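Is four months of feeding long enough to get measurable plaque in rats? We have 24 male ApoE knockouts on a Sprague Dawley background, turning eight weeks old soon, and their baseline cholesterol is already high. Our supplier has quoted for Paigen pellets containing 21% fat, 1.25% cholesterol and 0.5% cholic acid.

On those pellets, you could lose all 24 inside two weeks. Wild-type rats manage for months, but knockouts can die without warning, apparently of fluid-filled lungs.

Stay on chow if mild aortic root lesions at six months old will do. Otherwise, try a lower-fat or cholate-free formula on a few knockouts for four weeks or more before committing the rest. Inspect them morning and evening, and euthanize for labored breathing. Reports vary between labs and no safe fat level is established, so let that pilot tell you what your colony tolerates.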